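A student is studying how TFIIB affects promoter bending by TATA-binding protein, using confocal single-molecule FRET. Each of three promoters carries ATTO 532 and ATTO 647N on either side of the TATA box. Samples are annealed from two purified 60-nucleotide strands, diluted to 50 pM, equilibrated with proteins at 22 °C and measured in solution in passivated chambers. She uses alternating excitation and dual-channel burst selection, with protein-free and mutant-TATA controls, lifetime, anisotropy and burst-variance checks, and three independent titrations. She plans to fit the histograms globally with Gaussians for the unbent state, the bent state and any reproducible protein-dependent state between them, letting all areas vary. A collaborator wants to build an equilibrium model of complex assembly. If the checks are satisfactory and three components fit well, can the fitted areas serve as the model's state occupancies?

Fitted areas count detected bursts, so they represent occupancies if each burst reports one molecule in one state and all states are detected about equally. At 50 pM, a focal volume of one or two femtolitres holds roughly 0.03 to 0.06 molecules. Coincidences should affect only a few percent of bursts, too few to create a substantial middle population. Dual-channel selection removes most molecules with a missing or bleached dye, and proteins at nanomolar concentrations will hardly be depleted by so little DNA.

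Exchange during a transit could also imitate an intermediate. However, a transit takes about a millisecond, whereas bent TBP complexes probably last from tenths of a second to minutes. Satisfactory burst-variance and lifetime checks would argue against faster motion, while the anisotropy and mutant-TATA controls address restricted dyes and nonspecific binding.

Unequal detection comes closer to mattering, because slower complexes cross the burst threshold more readily. The two proteins more than double the mass of a 40 kDa duplex, but that duplex is already a 20 nm rod with considerable drag, and bending makes it more compact. Diffusion might plausibly slow by 10 to 20 percent. A similar bias in a population ratio would shift its free energy by only about 0.1 kcal/mol, probably comparable to the scatter between titrations and largely shared by the three promoters.

The remaining risk is in assigning the peaks. TFIIB may stabilise bent DNA without changing the dye separation, so binary and ternary complexes could share a peak, and the middle component need not be an assembly step. The dependence of the areas on protein concentration is what constrains those assignments.

With the stated checks satisfied, the normalised areas can serve as occupancies of the three conformational states, with uncertainty taken from the independent titrations. The collaborator can proceed without further experiments, allowing species with the same bend to contribute to the same area.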